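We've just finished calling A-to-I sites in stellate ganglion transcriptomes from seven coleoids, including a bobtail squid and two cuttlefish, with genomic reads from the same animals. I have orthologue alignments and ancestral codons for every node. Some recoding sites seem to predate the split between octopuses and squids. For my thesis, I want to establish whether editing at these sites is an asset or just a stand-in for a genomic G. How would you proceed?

The usual approach writes off edits that restore an ancestral amino acid as compensatory and analyses the remainder. Its flaw is that beneficial editing also needs both residues to be tolerated, so either explanation predicts plenty of strong restoration. Meanwhile, the remainder can still include sites that now favour G. Use the full set, and look for the substitutions that stand-ins would have undergone.

First, choose an ancestor and one descendant. Hide that descendant while calling ancestral editing and filtering for conservation, since a site that turned into G shows no editing. Demand editing in two other species, at least one from that ancestor's clade, and take their mean level.

Second, tally recoding and synonymous sites above 10% as N and S, and those below 5% as Nw and Sw. Suppose that weak sites favour A and that stronger unwanted editing is eliminated at least as effectively. If editability has no value, no more than NA = S × Nw/Sw strong sites favour A, and at least NG = N − NA favour G.

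Third, measure nonsynonymous and synonymous A-to-G rates on that path, RN and RS, at ancestral adenosines that two other species retain. Your minimum expected substitution count is NA × RN + NG × RS.

Fourth, simulate that count many times. Use normal draws with binomial variance for each editing and substitution rate, then Poisson draws for NA and the two counts. The fraction at or below your observed count is P. To estimate the adaptive fraction, set aside a growing share of N as never substituting until the median fits.

Finally, challenge the result, because groups have reached opposite conclusions in coleoids and nobody knows why. Change the species with the calling rule fixed, then do the reverse. Try other trees and cutoffs, and remeasure backgrounds inside edited genes, over 200 bases from recoding sites. Repeat for other paths, remembering that shared branches make them dependent and short branches are weak tests. A lasting deficit supports adaptation in the group, without singling out sites.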